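In mouse embryonic stem cells lacking maternal DNMT3L, hypomethylated CpGs at some imprinted loci cluster between or beyond catalogued imprinting control regions (ICRs). The usual approach of scoring only the CpGs inside catalogued intervals can miss about half to nearly all of such a locus's hits. Reading a locus with few hits as unaffected or poorly covered is therefore unsafe.

ICRs are methylated on one parental allele, giving about 50% methylation in bulk DNA. Maternal imprints require DNMT3L in the oocyte, and stem cells derived from knockout mothers' heterozygous embryos (maternal-only knockouts) show severe loss at maternal ICRs with little change elsewhere. That contrast gives a workable way to revise boundaries:

1. Compare wild-type and maternal-only knockout cells, using three biological replicates each.
2. Test individual CpGs genome-wide before filtering by annotation. As starting thresholds, require at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.
3. Compare the hits with catalogued intervals, including their gaps and flanks.
4. Merge or extend intervals to include adjoining hits that fall from about 50% to very low methylation, and report each change.

A likely explanation for the outlying hits is that the catalogue splits or truncates a continuous imprinted region. Their large share may also reflect the patchy coverage of reduced representation bisulfite sequencing (RRBS), which can sample a gap while barely covering the intervals beside it. Revising recovers the hits either way, though under the second explanation it would matter much less with even coverage.

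To check a different system, count covered CpGs and plot control and mutant methylation inside, between and beside the intervals. Keep the boundaries where covered neighbouring CpGs lack the imprint pattern, and call the locus unassessable where nothing is covered.

The mismatch is established for WAMIDEX coordinates at Zac1 and Grb10, in male mouse embryonic stem cells analysed by RRBS. Other affected maternal ICRs in these cells are detectable with unrevised coordinates. Other catalogues, paternal ICRs, tissues, human samples and whole-genome data are untested, so assume neither that their boundaries hold nor that they fail.

By default, inspect the gaps and flanks before scoring an ICR or blaming coverage, and merge or extend its intervals to take in any adjoining imprint signal.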